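A fly physiologist would naturally assume that a shock too weak to cause a seizure leaves the animal unchanged. Apparently it need not: weak shocks can make stronger ones less effective minutes later, possibly by draining synaptic vesicles.

Virologists meet something comparable with drugs that block acidification inside cells. Added midway through replication, such a drug can sharply lower virus yield, whereas continuous treatment leaves it normal, possibly through compensation. Both assays understate sensitivity when the subject has already been exposed.

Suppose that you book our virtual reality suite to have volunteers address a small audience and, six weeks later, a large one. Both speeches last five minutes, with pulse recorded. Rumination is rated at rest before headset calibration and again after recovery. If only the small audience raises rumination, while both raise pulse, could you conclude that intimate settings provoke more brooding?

Your second condition reaches only experienced subjects. Like the preliminary shocks or hours in drug, the first speech may dampen what follows, making the large audience look harmless.

With the live Trier Social Stress Test, repetition can nearly abolish reliable rumination increases over an early baseline while pulse still responds. Ratings can also slip before the stressor, masking a rise. We suspect both effects in virtual reality, so pilot the same audience twice.

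Take an additional rating after calibration, immediately before the speech task. Compare each visit's final score with both this and the resting score before reporting a lost or reversed response. To compare audiences, randomise newcomers to one speech each.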